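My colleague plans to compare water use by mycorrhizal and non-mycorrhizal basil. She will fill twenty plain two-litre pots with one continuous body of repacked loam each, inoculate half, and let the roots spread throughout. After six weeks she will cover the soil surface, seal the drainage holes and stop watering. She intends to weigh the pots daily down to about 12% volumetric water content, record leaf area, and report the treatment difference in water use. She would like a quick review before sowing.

Drying loam and a fungal treatment make one check worthwhile, which is whether water has to cross a root-exclusion mesh to reach the plant. In low-organic loam at around 12–14% water, 20-µm nylon can impede flow even when soil is packed against both faces. Extra depletion from a colonized compartment may then only restore flow that undivided soil would have allowed. A design like that needs fungus-free cores dried with and without mesh to establish its baselines.

Her pots, however, each hold one continuous body of soil, with roots throughout. There is no mesh for water to cross, so the controls already represent undivided loam and there is no barrier to calibrate.

With the surface covered and drainage sealed, daily mass loss is a good measure of transpiration, at one millilitre per gram. She should randomize the pots, weigh at the same hour each day, and report water use both per plant and per unit leaf area, since larger plants draw more water. I recommend that she sow as planned and compare the treatments directly.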